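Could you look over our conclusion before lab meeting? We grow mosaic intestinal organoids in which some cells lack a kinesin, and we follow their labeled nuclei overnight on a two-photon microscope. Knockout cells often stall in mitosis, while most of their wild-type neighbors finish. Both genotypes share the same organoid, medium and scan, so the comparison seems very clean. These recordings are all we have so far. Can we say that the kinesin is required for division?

Not yet. Neighbors share a laser dose, but losing the kinesin could make that dose harder to tolerate.

Divide each organoid preparation between the microscope and the incubator. Fix both sets together, stain for phospho-histone H3, and count mitotic stages by genotype. In each set, calculate how much the pre-anaphase mitotic fraction in knockouts exceeds that in wild type, with a confidence interval. An excess in unscanned organoids supports a role in division. If it appears only after scanning, and the unscanned interval excludes a meaningful excess, report an imaging-dependent stall.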